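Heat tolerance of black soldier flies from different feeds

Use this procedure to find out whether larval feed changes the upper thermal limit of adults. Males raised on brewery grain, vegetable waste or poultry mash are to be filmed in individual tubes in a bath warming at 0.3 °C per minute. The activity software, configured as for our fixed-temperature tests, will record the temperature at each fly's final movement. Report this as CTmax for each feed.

1. Total the activity every 15 seconds, subtract the largest reading from motionless flies, and zero any negatives. This reduces noise, but bias survives it.
2. Score some of these same ramp videos by eye, covering every feed. This step matters most, because automated last movement reads high on ramps in this species.
3. Never substitute an offset from fixed-temperature tests. Even its sign can be wrong: in houseflies, tracking reads early under constant heat and high on ramps, for reasons not yet established.
4. Calculate automated minus manual CTmax, and test method and method-by-feed effects. An uneven error could pass for a feed effect.
5. Graph movement against temperature and replay endpoints lying well beyond the collapse in activity. Each minute of delay adds 0.3 °C.
6. Record the last midline crossing too, and count flies that never cross. There is modest evidence that it reveals acclimation effects otherwise missed. Validate it with one shared definition, because automated crossing reads low on this species' ramps.
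7. Accept automated values that agree with the observer. Report any uniform offset and keep comparisons within this assay. If the offset differs among feeds, score manually.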